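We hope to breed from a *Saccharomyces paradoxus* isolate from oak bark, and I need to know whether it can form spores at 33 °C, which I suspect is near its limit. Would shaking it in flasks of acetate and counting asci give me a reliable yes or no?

A negative could mislead you. In SK1 and *S. uvarum* CBS7001, liquid sporulation can nearly fail near the hot limit while plates work. That is a reason to check your isolate.

Pregrow it overnight in YPD, resuspend in water, and incubate for ten days on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Run your flasks alongside, with both methods in triplicate at 25 and 33 °C, and count asci identically. Make that comparison before ruling out sporulation at 33 °C.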